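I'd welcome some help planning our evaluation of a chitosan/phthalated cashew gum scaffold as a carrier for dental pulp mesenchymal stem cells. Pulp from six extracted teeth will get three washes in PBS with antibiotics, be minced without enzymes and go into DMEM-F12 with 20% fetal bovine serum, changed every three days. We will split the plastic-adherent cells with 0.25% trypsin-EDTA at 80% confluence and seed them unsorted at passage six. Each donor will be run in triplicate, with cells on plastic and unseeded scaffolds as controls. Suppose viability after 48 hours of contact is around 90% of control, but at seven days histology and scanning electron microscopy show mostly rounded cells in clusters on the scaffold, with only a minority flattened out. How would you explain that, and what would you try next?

I'll follow the cells from the tooth. Minced pulp brings blood cells along, so could the round ones be leukocytes? Most leave with medium changes, and adherent macrophages barely divide and resist trypsin. Six passages should leave far too few to form a majority, so I expect mesenchymal stromal cells.

At seeding, cells can attach, stick to each other or fall through onto the plastic. Those underneath could flatter the viability figure, which in any case shows low toxicity at 48 hours and says little about adhesion. During fixation and rinsing, loose cells wash away, and dehydration shrinks the rest, but neither should turn spread sheets into clusters.

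My reading is therefore that the scaffold is well tolerated but weakly adhesive. Neither polysaccharide offers integrin-binding motifs, and chitosan has little charge at culture pH, so the cells grip each other more readily than the surface.

Next I would coat the scaffold with fibronectin or collagen I, seed in a small volume, and allow two to three hours for attachment. I would move coated and uncoated scaffolds to fresh wells, then compare DNA content, actin spreading and live/dead staining at days one and seven. Better spreading with coating would support this explanation.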